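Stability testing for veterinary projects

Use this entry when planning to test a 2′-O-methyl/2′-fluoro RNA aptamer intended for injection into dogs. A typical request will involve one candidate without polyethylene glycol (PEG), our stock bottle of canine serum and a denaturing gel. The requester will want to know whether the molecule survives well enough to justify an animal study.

1. Add at least three separate canine sera to the stock serum, handling them identically and avoiding heat inactivation. Half-lives for this chemistry differ more than tenfold between human sera, and dog sera may also disagree enough to reverse a verdict.

2. Include pegaptanib's non-PEGylated oligonucleotide. It shows whether a serum also destroys a similar molecule quickly. The drug is given into the eye, so beating it does not demonstrate systemic stability.

3. Incubate duplicates at 37 °C and measure the full-length fraction at 0 and 15 minutes and at 1, 4 and 24 hours. Early points let you time rapid losses.

4. Estimate each half-life, entering a lower bound when over half remains. Equal bounds cannot tell you which molecule is better.

5. Compare the sera. When they agree, use the stock bottle routinely, since it represents those tested. When they differ severalfold, try keeping them all, reporting each and checking the ranking against the reference.

6. Decide on the animal study from the complete set, and include a circulation measurement in it, since clearance also matters.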